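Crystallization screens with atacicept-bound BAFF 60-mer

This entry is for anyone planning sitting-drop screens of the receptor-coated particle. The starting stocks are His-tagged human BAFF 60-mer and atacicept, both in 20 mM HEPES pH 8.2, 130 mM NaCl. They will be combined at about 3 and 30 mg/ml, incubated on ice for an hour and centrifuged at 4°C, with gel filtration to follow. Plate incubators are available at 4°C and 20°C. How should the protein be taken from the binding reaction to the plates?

1. Save the pellet from the cold spin. The complex precipitates on ice, so screens made from the supernatant would contain mostly free atacicept. Hold that liquid in reserve until the complex is in hand.
2. Redissolve the pellet in the same buffer at room temperature. Despite its appearance, it is not irreversibly crosslinked.
3. Run size-exclusion chromatography at room temperature, for example on a Superdex 200 Increase 10/30 at 0.6 ml/min. Pool the early peak to leave the excess atacicept behind.
4. Stain a sample at 20 µg/ml with 2% (w/v) uranyl formate, alongside BAFF alone. Elution position cannot separate single complexes from aggregates, so look for intact particles that have grown from about 220 Å to about 340 Å.
5. Measure the protein in the pool before choosing how many plates to set, as there is no established yield.
6. Concentrate and dispense at room temperature, keeping the tube off ice. Chilling can bring the precipitate back, and in a drop this could be mistaken for an effect of the screening reagent. Put the first plates in the 20°C incubator.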